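Dear Student,

How would you notice something that your method always leaves out? When plant biologists clone transcripts from a gene with duplicated first exons, one primer can make the rarer form prevail in every reaction. Differing untranslated leaders are probably responsible, and the bias emerges when another primer gives another winner.

Microbiologists assembling short, unpaired reads can lose whole clusters of tRNA genes, because the clusters lie in repeats too long to bridge. The genome looks almost complete, and extra reads leave the holes unfilled. Both groups receive an inventory skewed by which sequences their method recovers. Your project could too.

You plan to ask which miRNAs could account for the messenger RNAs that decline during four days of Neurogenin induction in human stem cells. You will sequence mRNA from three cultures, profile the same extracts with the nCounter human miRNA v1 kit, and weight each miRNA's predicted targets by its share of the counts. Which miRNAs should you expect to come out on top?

Your weights come from one way of recognising diverse sequences, so anything poorly recognised surrenders its weight to the others. Think of the panel as the primer or assembler, and of a missed miRNA as the vanished genes. Expect lesser miRNAs to lead, possibly taking credit for another's targets.

In particular, v1 can return no miR-124 signal although qPCR indicates that it is by far the commonest miRNA in these neurons. The evidence is slender, and the cause is unknown, so we have no equivalent of longer reads to remove it. You need a separate measurement.

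Keep some of every extract, and run qPCR for the miRNAs you expect, above all miR-124, however low their counts. Add miR-96 and miR-302a as anchors, provided both platforms measure them well. Take anchor counts × 2^(anchor Cq − miR-124 Cq), average the two results, and replace the failed entry. Recalculate all the shares, checking that the ranking holds with either anchor alone, before you weight any targets.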